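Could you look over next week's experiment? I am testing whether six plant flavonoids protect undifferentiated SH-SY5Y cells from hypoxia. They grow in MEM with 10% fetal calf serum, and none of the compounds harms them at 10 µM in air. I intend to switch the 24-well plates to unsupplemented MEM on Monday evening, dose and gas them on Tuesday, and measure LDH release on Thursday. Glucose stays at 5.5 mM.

The main change is to cancel Monday's switch and keep 10% serum through Thursday. Starved neuroblastoma cells can come through hypoxia almost unharmed, probably because reduced protein synthesis spares their ATP. Even a good flavonoid would then look useless.

Spend the first week checking this, since it is documented for just one line and reports conflict. In some non-neuronal cancers, lowering serum worsens hypoxic death. Run both oxygen conditions with and without serum for 24, 48 and 72 hours, and adopt a setting that damages cells clearly but incompletely.

If serum behaves as expected, proceed like this:

- On Monday, leave fresh complete medium under 95% N₂/5% CO₂ for about 15 hours.
- On Tuesday, exchange into 500 µL per well with flavonoid, vehicle or 5 µg/mL cycloheximide, your positive control. Start hypoxia at once.
- About 12 hours later, measure ATP per unit protein on a spare plate.
- At your chosen endpoint, compute 100 × (sample − blank)/(maximum − blank), with cell-free medium blanks and Triton-lysed wells for every treatment.

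Follow any protection with a protein synthesis assay, because slowed translation alone could explain it.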